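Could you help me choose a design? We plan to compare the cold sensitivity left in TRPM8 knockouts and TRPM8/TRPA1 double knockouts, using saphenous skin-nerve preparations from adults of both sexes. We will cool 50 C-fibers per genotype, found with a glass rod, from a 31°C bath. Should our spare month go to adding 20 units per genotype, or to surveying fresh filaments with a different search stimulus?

Your design asks a few dozen units to speak for everything the nerve can do. Samples of that size describe common classes well, but often contain no member of a rare one, which matters if the rare one responds hardest. Even a class absent from 70 units could make up about 4% of the population.

TRPM8 knockouts retain some rapidly adapting fibers that fire roughly three times as much to cold as ordinary responders. Rod searches can miss even the mechanosensitive ones, probably because they are so sparse. You would then understate residual sensitivity, and the two lines could look alike because you had compared only their weak responders.

Spend the month on a separate ice search in both genotypes. Raise the bath to 33–35°C, since these fibers activate near 32°C, and increase the flow. Pass a 1 cm³ ice cube slowly above the corium without touching it, listening for immediate, brisk firing. Ring each spot, confirm a single unit, let it rewarm, and cool to about 7°C over 60 seconds. Log at least 100 filaments per line, negatives included. Run your 50 rod-found units from the same warm baseline, and calculate the percentage of responders from those alone.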